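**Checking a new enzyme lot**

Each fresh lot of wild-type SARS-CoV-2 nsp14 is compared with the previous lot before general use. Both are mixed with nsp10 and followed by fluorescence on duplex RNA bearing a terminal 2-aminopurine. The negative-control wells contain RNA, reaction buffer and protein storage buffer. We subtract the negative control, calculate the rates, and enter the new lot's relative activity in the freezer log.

The negative-control wells contain no protein, so they are a sound zero and the usual subtraction is right. Trouble can arise when an active-site mutant such as D90A/E92A serves as zero. Labs disagree about whether it retains activity with nsp10, and anyone using it should measure their own preparation. No mutant is involved here, so proceed normally.

1. Prepare about 10 µM duplex with 2 mM magnesium at 30°C. Use one concentration of nsp14 between 0.01 and 0.1 µM for both lots, with tenfold excess nsp10 from a single stock. Differences will then reflect the nsp14.
2. Include each separately purified protein alone at its reaction concentration, as a routine purity check. A single component with activity comparable to the mixture suggests contaminating nuclease.
3. Add a free 2-aminopurine standard equimolar with the RNA. It is over tenfold brighter than incorporated reporter and defines full conversion.
4. Excite at 310 nm and read at 380 nm, starting promptly and continuing well past the plateau. This captures both the early rate and the final extent. Expect the negative control to stay flat.
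5. Subtract the control as planned and calculate conversion as (F − F_RNA)/(F_free − F_RNA). Here F is the sample, F_RNA the negative control and F_free the standard. This puts both lots on one scale.
6. Fit the early linear part of each trace. A terminal reporter is released by the first excision, so the two-excision lag of a penultimate reporter does not apply.
7. Divide each slope by enzyme concentration, then divide the new lot's value by the old lot's. Use slopes because even a weaker lot can eventually reach the same plateau.
8. Enter the ratio in the freezer log with the conditions and detection limit, so that the next lot can be checked in the same way.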